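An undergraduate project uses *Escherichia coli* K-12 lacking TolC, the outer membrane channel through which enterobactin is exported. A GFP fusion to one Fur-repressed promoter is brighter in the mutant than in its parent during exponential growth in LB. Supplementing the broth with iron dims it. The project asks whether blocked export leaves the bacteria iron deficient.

Fluorescence reflects every input to a promoter. Blocking siderophore export could reduce iron supply, stress the envelope, or both. For each promoter, approximate the outcome as log(mutant/parent) = Fur contribution + other contributions, using background-corrected fluorescence per unit of optical density.

Added iron restores Fur repression, but it also represses siderophore synthesis and can thereby relieve stress. Both terms may shrink, so dimming identifies neither.

The second term can dominate. In efflux-deficient *Vibrio cholerae* in LB, CpxR raises *hutA* while other Fur targets stay unchanged, and either iron or loss of siderophore synthesis silences Cpx. That wiring cannot be assumed in *E. coli*, so first establish what else regulates your promoter.

Two tests follow from the equation. Because the Fur term is shared, measure targets from separate operons, such as *fiu*, *fhuF* and *entC*, checking that each responds to chelation. Because any Cpx term needs CpxR, delete *cpxR* from both strains and repeat, monitoring *cpxP* alongside.

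A coordinated rise that survives the deletion supports iron shortage. A solitary rise that vanishes points to Cpx.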